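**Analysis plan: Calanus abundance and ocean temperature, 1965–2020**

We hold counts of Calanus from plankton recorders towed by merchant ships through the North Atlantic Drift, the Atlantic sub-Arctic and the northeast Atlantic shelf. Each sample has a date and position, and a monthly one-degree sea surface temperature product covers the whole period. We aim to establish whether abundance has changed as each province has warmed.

**Rationale.** We will first test whether the sampled waters warmed. Routes shifting across temperature gradients could cancel or reverse provincial warming of roughly 0.01–0.02°C per year, despite adjustment for latitude and month. We anticipate flat or negative sampled slopes offshore and agreement on the shelf, although the evidence is limited.

**Primary check.** For each province, we will extract two datasets from the temperature product. One will contain the sampled cells and months, binned and weighted like the counts, and the other will contain all cells and months. Both will be fitted with:

temperature = month effect + a × centered latitude + b × year + error

We will compare the estimates of b and their intervals. Monthly means will be compared separately, since a constant offset need not distort a trend.

**Follow-up.** Where slopes differ, we will refit the fixed cell-and-month climatology and the anomalies separately. Any climatology trend arises from sampling. We will also plot longitude against year and refit on consistently sampled cells.

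**Reporting.** If disagreement persists, Calanus trends will be reported for the sampled locations only, without attribution to provincial warming.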